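A hasty reader would credit acetate with all the butanediol that engineered E. coli make in acetate broth. But the yeast extract added to help them grow is also raw material, and cultures given no acetate make nearly as much.

Similarly, a drug that draws receptors into neurons can look weak in brain slices. Cutting probably releases the tissue's own signalling peptide, which moves receptors inward beforehand. In both cases, the untreated control already has some treatment.

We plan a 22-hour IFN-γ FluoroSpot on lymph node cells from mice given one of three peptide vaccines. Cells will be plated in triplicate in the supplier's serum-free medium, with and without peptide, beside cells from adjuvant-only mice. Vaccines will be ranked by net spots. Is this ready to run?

Here too, the control sits in a mixture that might do the additive's job. Peptide corresponds to acetate, and the medium, which may contain proteins, to yeast extract. With splenocytes, such a medium can stimulate just one immunization group, probably by cross-reactivity, mimicking activation in vivo while other groups stay clean. Subtraction could then demote a good vaccine.

Unlike a slice's own peptide, this source can simply be replaced. Base RPMI supports splenocytes for 24 hours, but for lymph node cells both the risk and the remedy need testing first.

1. Prepare RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and antibiotics, without serum, albumin or substitutes.
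2. Split each animal's cells between this and the supplier's medium, covering every group.
3. Test no peptide, irrelevant peptide and matching peptide in both.
4. If background and specific response both collapse in RPMI, check viability and a positive control.
5. If only background collapses, use RPMI for all groups.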